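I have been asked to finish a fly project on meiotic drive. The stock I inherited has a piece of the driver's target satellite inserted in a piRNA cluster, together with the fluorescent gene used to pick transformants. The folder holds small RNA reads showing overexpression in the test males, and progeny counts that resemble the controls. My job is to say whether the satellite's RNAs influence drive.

My first impulse is to count more flies, but that would only measure the same allele more precisely. That allele still has a strong promoter sitting in heterochromatin, which might change how transcripts are made or routed. The reads could be real and the RNAs inactive. The mechanism is untested and markers need not always interfere, but removal is a cheap way to find out.

So I need a marker-free version first. If there are flanking loxP sites, I will cross Cre in, keep nonfluorescent chromosomes, and cross Cre out. If not, I will edit or rebuild. PCR must show the marker gone and the satellite retained. Then I will compare parental, marked and excised chromosomes in one background, for both small RNAs and viability-corrected transmission.

I also want extra RNA from the native satellite. Losing Kipferl might supply it, but that counts only once replicated libraries show more of these small RNAs in my test genotype's testes. If that agrees with an effect seen only after excision, I will call masking probable.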